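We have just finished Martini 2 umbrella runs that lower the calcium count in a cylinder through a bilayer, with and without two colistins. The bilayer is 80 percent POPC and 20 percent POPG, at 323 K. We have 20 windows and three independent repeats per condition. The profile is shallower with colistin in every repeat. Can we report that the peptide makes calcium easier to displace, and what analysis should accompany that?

Yes, provided the ordinary sampling checks pass. Comparisons like this can mislead in Martini 2 lipopolysaccharide membranes, where stripping calcium can freeze the crowded core sugars along with their ions and water, and colistin hastens the change. Your bilayer consists of POPC and POPG, far above their melting temperatures. It has no such sugar layer, so the usual reading applies.

Discard the equilibration period and make sure adjacent windows share well-populated regions. Combine them by weighted histogram analysis, then confirm that successive portions of the runs yield the same curve.

Express the coordinate as calcium per unit area, ξ, and fit F = k(ξ − ξ₀)² + c over a comparable span around each minimum. Do this separately for each repeat to obtain uncertainties. Report both the preferred density ξ₀ and the stiffness k, since colistin may shift the well as well as widen it. If k falls by clearly more than its uncertainty, conclude that colistin eases calcium displacement from this model bilayer.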